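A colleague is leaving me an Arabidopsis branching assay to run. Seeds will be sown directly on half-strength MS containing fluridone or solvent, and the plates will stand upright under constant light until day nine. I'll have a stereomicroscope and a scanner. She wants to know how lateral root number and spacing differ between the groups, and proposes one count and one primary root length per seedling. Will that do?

My one hesitation is that a single count can mislead when seedlings are moved onto fluridone partway through growth. Then the root made beforehand can gain emerged laterals while the root made afterwards has fewer, and it takes a mark at the tip on transfer day to separate them.

These seeds will germinate on the inhibitor, though. There is no stretch of root grown before treatment, so there are no before and after zones to pool. A mark made midway would only divide treated root from more treated root. Her whole-root measurements are the right ones.

I'll work through it in this order.

1. I'll sow both groups together, with the same amount of solvent in each medium, and keep the plates side by side so that their conditions match.
2. On day nine, I'll go along every primary root under the stereomicroscope and count the laterals that have broken through the surface, using the same criterion throughout.
3. I'll scan the plates with a ruler and trace each primary root from the root-shoot junction to the tip.
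4. I'll divide each seedling's count by its own length to get its density.
5. I'll compare count, length and density between fluridone and solvent, and show all three together.

The three need to be read together because a shorter root can have a higher density without bearing any more laterals. If that is what I see, I'll say there are more laterals per centimetre and make no claim that more were produced. I'll also call them emerged laterals, since I won't be counting primordia.

I'll tell her the design stands, and go ahead with one count and one length for each seedling.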